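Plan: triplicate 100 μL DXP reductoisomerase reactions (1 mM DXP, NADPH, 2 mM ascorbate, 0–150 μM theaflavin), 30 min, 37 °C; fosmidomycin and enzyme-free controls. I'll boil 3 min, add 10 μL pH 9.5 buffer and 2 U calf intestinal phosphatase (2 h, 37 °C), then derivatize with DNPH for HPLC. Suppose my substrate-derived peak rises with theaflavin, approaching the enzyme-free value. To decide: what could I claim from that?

The peak reports leftover DXP after dephosphorylation and derivatization, so carried-over theaflavin or ascorbate could distort it by inhibiting the phosphatase. That would shrink the peak as theaflavin increased, however, which is opposite to the supposed result. Ascorbate is constant across tubes, and 2 U for two hours is a large nominal excess over 0.1 μmol of DXP, even allowing for NADPH-derived phosphate esters and suboptimal conditions. Recovery approaching the enzyme-free value itself argues that detection remains nearly complete.

A separate issue is how theaflavin acts. Polyphenols can bind or aggregate proteins, or generate damaging oxidation products. Ascorbate limits quinone accumulation, but does not exclude nonspecific binding, which is plausible at these concentrations. This limits claims about mechanism without undoing the observed loss of activity.

Provided fosmidomycin preserves the peak as expected, the supported claim is that theaflavin inhibits DXP consumption by the reductoisomerase in a concentration-dependent manner, almost completely at the highest concentrations under these conditions. Any IC50 is an apparent value for this 30-minute endpoint. Specific active-site binding would need further evidence, such as detergent sensitivity tests and initial-rate kinetics.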